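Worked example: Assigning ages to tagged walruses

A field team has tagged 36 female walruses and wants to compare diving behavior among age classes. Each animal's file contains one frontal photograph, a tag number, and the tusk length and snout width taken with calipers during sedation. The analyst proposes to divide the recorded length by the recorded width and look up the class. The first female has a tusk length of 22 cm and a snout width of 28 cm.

Before converting a ratio to an age, establish where the lengths came from. When they are read from a photograph, a tusk pointing slightly toward or away from the camera appears too short, even in a convincing view. Ages then tend to come out young, and one must compare many frames for the most perpendicular view or settle for broader classes.

Here the lengths were taken with calipers on the animal. Camera angle plays no part in them, so the analyst should proceed as proposed.

For females, the ratio of tusk length to snout width has lower limits of 0.10 for age 2, 0.27 for age 3, 0.45 for ages 4–5, 0.65 for ages 6–9, 0.94 for ages 10–15 and 1.27 for older animals. The first female gives 22/28 = 0.79 and is assigned to 6–9 years. Treat the other records in the same way.

The ordinary uncertainty of aging by tusks remains. Individuals grow differently and neighboring classes overlap, so describe the assignments as estimates.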